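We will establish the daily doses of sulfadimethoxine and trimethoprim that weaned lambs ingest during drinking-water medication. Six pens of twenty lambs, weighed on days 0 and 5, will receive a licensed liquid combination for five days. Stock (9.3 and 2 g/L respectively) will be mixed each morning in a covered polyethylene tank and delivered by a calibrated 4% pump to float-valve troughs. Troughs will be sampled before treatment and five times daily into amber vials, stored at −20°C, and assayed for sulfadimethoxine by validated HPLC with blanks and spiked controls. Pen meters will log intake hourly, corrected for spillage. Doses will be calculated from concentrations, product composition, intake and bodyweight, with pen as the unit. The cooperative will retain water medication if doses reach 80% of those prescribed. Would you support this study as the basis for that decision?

The decision concerns two drugs, but I see an assay for only one. The trimethoprim dose will come from measured sulfadimethoxine and the product ratio, so I need that ratio to survive the journey from bottle to trough.

Several other worries seem well covered. Spillage is corrected, the pump is calibrated, and hourly metering with five daily samples should capture both reduced drinking and changing concentrations. The covered tank and frozen amber vials limit degradation. Pen averages hide individual lambs that drink little, but they suit a flock-level decision.

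Solubility is harder to dismiss. A 4% dilution gives nominal trough concentrations of 372 mg/L sulfadimethoxine and 80 mg/L trimethoprim, which should pose no difficulty for trimethoprim. The stock, however, must hold 2 g/L, while trimethoprim base dissolves in water to roughly 0.4 g/L. It is a weak base that dissolves better in acid, whereas concentrated sulfadimethoxine needs alkaline conditions. Any cosolvents keeping both dissolved in the bottle are diluted in the tank, and a licence does not necessarily cover this intermediate concentration.

Trimethoprim could therefore precipitate and settle after the morning mixing while sulfadimethoxine stays dissolved. Depending on where the intake sits, the pump would deliver depleted liquid or occasional slugs of sediment. The sulfadimethoxine results and spiked controls would look excellent throughout. If only dissolved trimethoprim reached the lambs, they might receive roughly a fifth of the calculated dose. Residual cosolvent could improve that, but even a modest loss could cross the 80% threshold.

I would not support the study as written, because I think there is a substantial risk of approving a system that underdoses trimethoprim. I am confident that the design cannot detect this, though less sure how large the loss would be. My one change is to measure trimethoprim directly in the same trough samples with a validated assay, calculating each drug's dose from its own concentration. With both drugs judged against the threshold, I would support it.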